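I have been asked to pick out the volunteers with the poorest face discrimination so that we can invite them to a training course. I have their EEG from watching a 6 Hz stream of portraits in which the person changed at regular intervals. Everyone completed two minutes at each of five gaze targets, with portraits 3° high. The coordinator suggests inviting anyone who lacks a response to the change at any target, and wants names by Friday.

First I need new recordings with portraits at least about 6.7° high, where individual detection levels off. At 3°, the identity response is so weak that only around one ordinary adult in seven passes at all five targets in this recording time. The proposed rule would invite nearly everybody. A healthy 6 Hz peak cannot reassure me, since that persists with tiny faces.

Could I just use the central target? No, because it fails about half the time at this size, and small faces do not evidently make gaze irrelevant.

If we can afford only one target, I will put it just below the nasion, a reasonable though thinly supported compromise. I will sum the identity-change harmonics, excluding multiples of 6 Hz, pool occipitotemporal channels, and require the peak to exceed the neighboring noise mean by more than 1.64 standard deviations.

Even then, roughly 15% will miss. I will retest those people at the eyes, nose and mouth before describing anyone as weak. The invitations must wait.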